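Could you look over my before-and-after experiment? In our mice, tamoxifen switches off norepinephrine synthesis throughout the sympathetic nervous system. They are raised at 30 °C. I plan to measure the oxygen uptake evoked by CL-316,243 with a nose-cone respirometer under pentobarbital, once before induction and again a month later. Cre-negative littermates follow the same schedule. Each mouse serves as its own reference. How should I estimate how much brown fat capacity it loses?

Replace the nose cone with a metabolic cage and keep the mice awake at both visits. Pairing cannot cancel an anesthetic effect that grows after induction. Without sympathetic support, the depressed heart and lungs probably cannot meet the fat's oxygen demand, making healthy tissue look weak.

At each visit, weigh the mouse and let it acclimate alone at 33 °C for 90 minutes while recording. Give saline to see what handling does, wait a fixed recovery time established in pilots, and inject 1 mg/kg CL-316,243 under the skin. Record for three hours. Subtract settled baseline expenditure from the sustained average, starting with minutes 40–180 and excluding injection spikes. Compare before-to-after changes between genotypes within each sex, adjusting for mass and checking movement.

Afterward, measure respiration in collagenase-digested brown fat, first unstimulated, then adding 1.25 µM CL-316,243, 1 µM oligomycin, and 10 µM FCCP in turn. Run genotypes together, swap chambers, and measure depot mass, UCP1, and respiratory chain proteins. The anesthetic bias is only sparsely documented, so let these results tell you whether any decline belongs to the fat.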